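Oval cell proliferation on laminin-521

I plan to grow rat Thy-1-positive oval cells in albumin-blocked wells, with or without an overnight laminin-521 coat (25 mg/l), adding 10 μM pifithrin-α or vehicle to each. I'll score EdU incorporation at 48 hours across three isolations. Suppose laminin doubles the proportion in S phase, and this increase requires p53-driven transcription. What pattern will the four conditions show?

Your EdU score reflects the fraction of attached cells making DNA during the labelling period. Albumin-blocked wells will probably retain fewer cells than laminin-coated ones, but because you are scoring a proportion, lower attachment does not by itself lower the result.

The main alternative to consider is that pifithrin-α changes proliferation independently of p53. It has other activities, including activation of the aryl hydrocarbon receptor, and toxicity would also reduce labelling. To mimic your hypothesis, though, a side effect would have to halve the labelled fraction on laminin while sparing uncoated cells. Ten micromolar is a usual, generally tolerated concentration, and your uncoated wells with drug test for general suppression. If p53 were irrelevant and the drug merely slowed cycling, labelling would fall on both surfaces and the roughly twofold laminin advantage would remain. An off-target action confined to the laminin response is possible, and p53 knockdown would address it when you come to establish the mechanism, but nothing here makes it likely.

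Because p53 often restrains the cell cycle, inhibiting it might also raise baseline labelling. That effect should be modest in otherwise unstressed cells, and the same drug-only wells would reveal it. It would not restore a laminin response that, on your supposition, needs p53-driven transcription.

You should therefore see one high condition and three similar lower ones. Taking uncoated wells with vehicle as 1, laminin with vehicle will be about 2, uncoated wells with pifithrin-α about 1, and laminin with pifithrin-α back near 1, or somewhat above if inhibition is incomplete. The informative comparison is the laminin-to-uncoated ratio, which should fall from about two with vehicle towards one with the drug.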